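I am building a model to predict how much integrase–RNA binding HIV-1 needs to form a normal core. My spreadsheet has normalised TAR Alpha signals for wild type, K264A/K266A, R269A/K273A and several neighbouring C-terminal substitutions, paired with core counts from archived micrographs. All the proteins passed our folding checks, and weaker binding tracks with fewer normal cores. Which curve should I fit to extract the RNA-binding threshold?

Ordinarily you would fit a sigmoid against RNA binding, but that credits RNA with everything these substitutions disrupt. The same residues bind INI1/SMARCB1, and both double mutants lose the two interactions about equally, however well they fold.

First measure every variant against INI1(183–304) and TAR in parallel, below saturation and near 100 mM NaCl. Calculate (mutant − background)/(wild type − background) for each, and plot one against the other. Unless some variant loses RNA while keeping INI1, no fit can isolate an RNA threshold. Describe your curve as tracking disruption of the shared surface.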